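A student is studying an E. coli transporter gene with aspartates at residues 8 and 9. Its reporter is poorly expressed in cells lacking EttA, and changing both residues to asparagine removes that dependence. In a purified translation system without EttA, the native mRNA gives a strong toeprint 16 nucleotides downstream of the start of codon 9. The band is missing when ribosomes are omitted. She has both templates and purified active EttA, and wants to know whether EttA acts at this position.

**Question 1. Is a comparison with and without active EttA suitable here?**

Yes. That comparison fails when the obstacle leaves no band without the factor, probably because an acidic nascent peptide makes ribosomes fall off the mRNA. Such cases call for ATPase-deficient EttA-EQ2, which can capture the unstable complex. This student already has a strong, ribosome-dependent band without EttA. Her ribosomes stay in place long enough to be detected, so she has no need for a trap and can simply ask whether EttA clears the band.

**Question 2. How should she carry out the experiment?**

She should translate the native and asparagine templates with either buffer or 5 µM active EttA, giving four core reactions. For each template, she adds a ribosome-free control to reveal stops caused by the RNA itself, and a retapamulin or thiostrepton reaction to mark initiation. She then extends a labelled downstream primer with reverse transcriptase and separates the products on a denaturing gel beside sequencing ladders. Template amounts, incubation times and loading should match across reactions. Finally, she counts about 15–16 nucleotides upstream from the toeprint to assign the P-site codon, which for her existing band is codon 9.

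**Question 3. What would show rescue, and what would remain uncertain?**

She first compares the two buffer lanes. The band is motif-specific only if it disappears on the asparagine template. She then compares the two native lanes. If active EttA clears that band, the pattern indicates a stable stall that EttA rescues. If the band persists, she has not shown rescue there and should check that her protein is active.

Position alone will not tell her which aspartate causes the stall, because the inferred P site can fall on an acidic codon or its neighbour. She should change each residue separately in the reporter and measure expression with and without EttA.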